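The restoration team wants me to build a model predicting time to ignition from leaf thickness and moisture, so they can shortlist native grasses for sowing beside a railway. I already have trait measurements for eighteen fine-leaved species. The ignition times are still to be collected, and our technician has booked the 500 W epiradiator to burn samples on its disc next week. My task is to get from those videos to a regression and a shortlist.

Ordinarily I would take the on-disc times and regress them on the traits, but fine grasses can light the moment they touch. I would be modelling placement noise, and flat slopes could wrongly suggest that species choice is irrelevant. More replicates would not rescue that.

So the model depends on reducing the heat before next week. I will ask for 2-mm mesh about 1 cm over the disc, reading 370–400 °C when empty, with 0.1 m/s vertical airflow. We will film 0.2 g samples of 2-cm segments, hoping for delays of a few seconds. The evidence behind this recipe is thin, so we will first try our driest, finest and wettest, thickest leaves. We will lift the mesh for instant flames, drop it for smouldering, and then secure it.

I will fit the regression only if delays stand clear of placement time. Testing both fresh and oven-dried leaves will show how much depends on moisture at collection. Shortlisted species will still need whole-plant burns before I recommend sowing them.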